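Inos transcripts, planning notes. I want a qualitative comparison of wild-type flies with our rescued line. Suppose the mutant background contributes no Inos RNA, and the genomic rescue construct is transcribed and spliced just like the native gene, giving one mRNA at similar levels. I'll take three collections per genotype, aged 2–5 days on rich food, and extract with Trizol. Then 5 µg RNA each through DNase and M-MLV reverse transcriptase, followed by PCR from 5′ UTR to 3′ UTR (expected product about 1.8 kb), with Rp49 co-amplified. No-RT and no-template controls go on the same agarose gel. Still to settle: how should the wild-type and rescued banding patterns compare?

End-to-end RT-PCR works best on reasonably abundant, polyadenylated messages of modest length that lack long repeats or exceptionally stable structure. It relies on the enzyme copying each RNA continuously and on the primers seeing cDNA rather than genomic DNA. An ordinary protein-coding fly transcript yielding a 1.8 kb product fits that description, and this length is well within the reach of M-MLV.

Template switching could nevertheless create shortened cDNAs that resemble splice isoforms. To alter the comparison, these would have to be abundant enough to see and differ between genotypes. Switching is favoured by direct repeats flanking structured RNA, and nothing given suggests these. More decisively, both genotypes supply essentially the same RNA at similar levels, so any faint artefact should appear in both.

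Genomic carry-over could differ between the lines, because the rescue adds a transgene. However, DNase should remove most of it, an intron-containing product would be larger, and the no-RT lanes would expose it. The short Rp49 product may also outcompete the long Inos product, but this should affect both genotypes alike and matters only if Inos becomes too faint to see.

The patterns should therefore match. All three collections of each genotype should show one Inos band at about 1.8 kb, of broadly similar intensity, together with the smaller Rp49 band, while the no-RT and no-template lanes should be blank. This would support restoration of a normally sized transcript, although endpoint PCR will not establish precisely equal expression.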